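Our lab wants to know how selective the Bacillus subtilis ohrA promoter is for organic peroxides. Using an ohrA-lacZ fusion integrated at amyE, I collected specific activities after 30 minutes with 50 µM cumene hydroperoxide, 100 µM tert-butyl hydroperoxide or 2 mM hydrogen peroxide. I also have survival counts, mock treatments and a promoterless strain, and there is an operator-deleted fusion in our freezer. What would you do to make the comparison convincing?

I would establish selectivity at the RNA level. A peroxide that inactivates β-galactosidase or hinders its synthesis looks like a poor inducer, so unequal harm to the reporter could exaggerate or conceal a preference. Survival counts track living cells, mock treatments track the solvent, and the promoterless strain gives background. None tells you whether LacZ still works.

1. **Challenge the enzyme directly.** Mix extract of untreated operator-deleted cells with each peroxide dose or its solvent for 30 minutes. Prepare peroxide-only blanks, and leave out reductants until the assay so that they cannot quench the treatment. Divide treated by mock activity to obtain retention. Your doses may prove harmless, but the available evidence is too slight to assume so.
2. **Challenge it inside cells.** Expose cultures of that strain exactly as you did the reporter strain. Its promoter might still respond, so compare activity with lacZ mRNA. A drop in that ratio points to interference.
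3. **Decide which readings count.** A loss larger than replicate scatter in either challenge rules out activity at that dose. Try again with less peroxide, or judge all three by quantitative RT-PCR.
4. **Collect paired samples.** From at least three separately grown cultures, harvest each flask for both extract and RNA. Measure ohrA, lacZ and a reference such as 16S rRNA whose stability you have checked. Samples without reverse transcriptase will expose contaminating DNA.
5. **Work out both responses.** With ΔCt defined as target Ct minus reference Ct, transcript induction is 2^(ΔCt mock − ΔCt peroxide), assuming efficiency close to 100%. Enzyme induction is peroxide specific activity over mock specific activity, with background removed from each.
6. **Publish them together.** Let RNA decide any conflict. Avoid scaling activities by retention, because an extract does not reproduce exposure in the cytoplasm. Remember also that enzyme present beforehand dampens the fold change over just 30 minutes.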